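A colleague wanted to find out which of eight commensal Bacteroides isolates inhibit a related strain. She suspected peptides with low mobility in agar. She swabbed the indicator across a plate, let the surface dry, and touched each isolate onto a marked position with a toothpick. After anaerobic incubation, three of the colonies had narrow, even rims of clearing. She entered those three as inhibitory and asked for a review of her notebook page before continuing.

Her reading is sound. The source of clearing becomes uncertain when molten top agar is poured over poorly diffusing material, since the flow seems able to drag it into streaks and patches elsewhere on the dish. In her experiment, the indicator was swabbed on and dry before the isolates were added, and nothing was poured afterward. Each rim can therefore be credited to the colony it surrounds.

She should finish in the normal way. After confirming that the lawn is uniform, she should measure from the colony edge to the edge of clearing in several directions and average the values. She should then repeat the plate from fresh cultures, including a known producer and a nonproducer, and accept the isolates whose rims reappear. They can continue to share a dish.

A thin rim is reasonable for an inhibitor that diffuses slowly, so it need not mean low potency. It also does not show that the inhibitor is a peptide. The other five isolates should be recorded as showing no detectable inhibition under these conditions.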